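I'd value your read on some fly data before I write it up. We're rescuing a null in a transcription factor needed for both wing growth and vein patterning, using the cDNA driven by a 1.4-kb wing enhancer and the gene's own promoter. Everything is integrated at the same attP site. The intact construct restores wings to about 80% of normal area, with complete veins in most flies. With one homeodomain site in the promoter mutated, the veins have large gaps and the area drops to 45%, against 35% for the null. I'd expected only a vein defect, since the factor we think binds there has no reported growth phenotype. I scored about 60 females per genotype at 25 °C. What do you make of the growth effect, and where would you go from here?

My best bet is that the mutation lowers expression generally in a construct with little to spare. The intact version only reaches 80%, so a modest drop could cost both growth and veins without your candidate controlling growth. Alternatively, another homeodomain protein uses the site, or the change weakens the core promoter.

I'd first compare transgene expression in third-instar discs by HCR in the null background. A pouch-wide drop supports a general effect, while loss confined to provein cells suggests specific regulation. Also try two copies of the mutant construct, since restored growth would implicate dosage. Your enhancer may be missing supporting sites, so try several kilobases including its native flanks. If that rescues better, retest the mutation there, scoring growth and veins separately.

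The decisive experiment is the same edit at the native locus, where other enhancers may buffer it. Until then, report that the site is needed for rescue by this construct, without attributing growth to your candidate.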